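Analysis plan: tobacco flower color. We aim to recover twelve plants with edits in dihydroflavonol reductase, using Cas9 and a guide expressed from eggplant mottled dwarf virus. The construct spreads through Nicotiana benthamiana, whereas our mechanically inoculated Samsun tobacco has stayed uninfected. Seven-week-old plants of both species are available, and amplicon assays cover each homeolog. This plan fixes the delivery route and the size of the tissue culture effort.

Tobacco will be the rootstock, with an N. benthamiana scion inoculated after seven days of healing. Although source-sink reasoning favors tobacco on top, rootstocks edit about three times better. That rests on limited evidence, so we will measure indel reads divided by total reads in young, symptomatic rootstock leaves before culturing them.

We will predict the edited fraction of regenerants as half that frequency, because infected cells appear to regenerate poorly. If leaves read 60%, twelve edited plants will require 12 / 0.30 = 40 regenerants on average, and we will raise 55.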